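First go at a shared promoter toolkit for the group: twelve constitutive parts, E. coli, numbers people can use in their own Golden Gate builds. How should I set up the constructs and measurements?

Measure each promoter behind every Golden Gate overhang your group will use. RNA polymerase contacts DNA upstream of the -35 box, so that scar can shift some short promoters tenfold. For sensitive ones, fix the overhang or screen random 36-base upstream spacers, rechecking across overhangs. Untested spacers are unreliable.

Build all twelve in one low-copy backbone, such as p15A, with identical ribosome binding site, sfGFP and terminators. Add RiboJ to reduce dependence on the downstream sequence. The Anderson promoters give a convenient range. Include a promoterless control and one fixed J23101 reference construct, and sequence everything.

Grow three colonies each on three days in one strain. Dilute overnights 1:200 into supplemented M9 at 37 °C, reading OD600 and fluorescence every ten minutes at a fixed, nonsaturating gain.

Report background-subtracted exponential-phase production per OD relative to J23101, with between-day standard deviation, growth rate, upstream sequence and conditions. Retest a few with a second reporter and without RiboJ, so people know how well the numbers transfer to their builds.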